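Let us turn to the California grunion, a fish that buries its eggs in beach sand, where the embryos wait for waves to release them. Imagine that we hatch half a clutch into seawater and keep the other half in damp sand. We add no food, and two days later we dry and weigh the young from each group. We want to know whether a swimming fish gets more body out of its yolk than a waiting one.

Before you dry anything, ask which fish could have eaten. Clear water carries microbes and particles, and a larva may fill its gut and defecate within two days while its stranded siblings have only yolk. That warning rests on limited evidence from a frog, so check your fish. Put both groups under the microscope, belly up, and score yolk, swallowed material and feces separately, starting at hatching. Draw conclusions about yolk only from samples taken before swallowing begins. After that, extra weight could also be food, or tissue made from food.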